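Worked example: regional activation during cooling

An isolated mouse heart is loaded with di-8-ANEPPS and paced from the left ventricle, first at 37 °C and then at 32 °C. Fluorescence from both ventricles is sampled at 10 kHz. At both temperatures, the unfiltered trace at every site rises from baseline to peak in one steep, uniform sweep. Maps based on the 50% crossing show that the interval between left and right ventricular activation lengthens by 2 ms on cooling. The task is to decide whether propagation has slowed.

The 50% crossing is appropriate for these data. It becomes misleading when an upstroke consists of a fast rise followed by a slower climb, as can happen over the thin right ventricle, probably because light from the septum reaches the detector. The added climb raises the peak and postpones the midpoint. Here every site has a single uniform rise, recorded with a dye and sampling rate that would have revealed a second phase. There is therefore no reason to change the criterion.

Proceed in the ordinary way. Measure the baseline and peak at each site, and interpolate the time at which the signal passes halfway between them. Average these times within the same left and right ventricular regions at each temperature, then subtract the left mean from the right. Obtain local speed as the reciprocal of the magnitude of the activation time gradient.

Provided that the pacing site, cycle length and route of spread are unchanged, the longer interval indicates slower propagation in the cooled heart.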